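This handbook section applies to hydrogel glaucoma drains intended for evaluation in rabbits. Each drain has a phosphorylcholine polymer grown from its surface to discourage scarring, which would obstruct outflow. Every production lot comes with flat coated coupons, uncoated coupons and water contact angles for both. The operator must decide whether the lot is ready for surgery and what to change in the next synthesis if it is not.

1. Hold lots that wet completely. They may carry rough, micrometre-thick brushes, which can scar more than uncoated gel.
2. Profile both sets of coupons with identical optical settings. Accept only lots with no added roughness.
3. Verify surface phosphorus, because a good thin brush hardly alters wetting.
4. Remake rough lots with more sacrificial initiator, which shortens chains. Aim for conversion × [monomer]/[free initiator] near ten.
5. Implant uncoated controls too, because this guidance rests on limited mouse evidence and may not transfer to rabbit eyes.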